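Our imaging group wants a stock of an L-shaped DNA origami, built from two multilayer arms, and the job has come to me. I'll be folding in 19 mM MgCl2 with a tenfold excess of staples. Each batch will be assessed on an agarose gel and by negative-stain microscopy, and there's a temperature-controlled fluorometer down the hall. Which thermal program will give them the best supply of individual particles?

Most people would reach for the slowest ramp available, about 2.5 days, reasoning that more time means better folding. But multicomponent origami in 18–24 mM MgCl2 does most of its folding in a narrow band of temperatures. An anneal of 1–4 hours limited to that band makes nearly as much monomer, and the long ramp makes many more multimers and aggregates. I'd be waiting days for a dirtier stock.

Perhaps completed particles associate while they sit warm, though that idea is untested. They might equally join up during the slow descent below 40 °C. I don't need the answer to leave both out.

My order of work will be as follows.

1. I'll make 250 µL with 10 nM scaffold and 100 nM staples and set the fluorometer's excitation and detection to 350 nm. Scattering is a workable guide, though not proven better than screening temperatures by gel.
2. After denaturation at 67 °C, I'll record for 30 minutes per 1 °C drop. I mustn't rush, or the folding range may appear too cold.
3. I'll select the temperatures that produce large increases in signal.
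4. For the stock, I'll heat to 67 °C for 15 minutes and visit only those temperatures, for 30 minutes each, or up to 60 where the signal hadn't levelled off.
5. I'll send the block straight down to 4 °C.
6. I'll run the gel, because a bright scattering signal could also be aggregates, and image the fastest origami band to confirm the L shape.

The advantage is known only qualitatively, in a small set of designs from one tool. To check ours, I'll put some of the same mixture through the slow ramp and load the two equally. If folding is unfinished after the short run, I'll lengthen the holds or broaden the range. If monomer is comparable and the lane cleaner, the imaging group gets the short-run stock.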